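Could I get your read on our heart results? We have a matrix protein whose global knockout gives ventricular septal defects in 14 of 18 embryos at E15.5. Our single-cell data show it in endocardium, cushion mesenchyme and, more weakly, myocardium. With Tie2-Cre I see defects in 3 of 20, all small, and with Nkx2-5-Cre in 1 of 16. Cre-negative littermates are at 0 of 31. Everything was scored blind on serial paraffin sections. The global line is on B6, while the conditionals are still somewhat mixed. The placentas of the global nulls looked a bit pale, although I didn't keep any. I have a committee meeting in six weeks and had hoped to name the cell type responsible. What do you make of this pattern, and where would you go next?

My best bet is that several cell types supply this protein to a shared matrix, so losing one source is mostly tolerated. The Tie2-Cre result hints at an endocardial lineage contribution, but 3 of 20 against 0 of 31 is borderline, and you can't name a cell type yet.

Background is the next suspect, since B6 often sensitizes to septal defects. Incomplete deletion also fits, even with early, standard drivers, because escaping cells keep secreting the protein. So does an untargeted source, as Tie2-Cre misses neural crest-derived outflow cushion mesenchyme. Placental failure can cause septal defects too, so the pallor deserves following up.

For the six weeks, I would do the following:

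- Stain spare conditional sections for the protein and floxed exon. Protein persisting where transcript is lost indicates another source or earlier deposition, while retained transcript in targeted cells means poor deletion.
- Set up null matings now, and collect placentas at E12.5 and E14.5 for weight, H&E and labyrinth vessel staining.
- Classify the existing defects. Outflow malalignment would favor trying Wnt1-Cre or Mef2c-AHF-Cre.

Afterwards, combine your two drivers over a null allele, with Cre-only controls, and test nulls on the mixed background. If deletion is patchy, try a second driver, such as Nfatc1-Cre for endocardium or Tnnt2-Cre for myocardium. Even a later one can reveal a missed defect, though not for every allele or tissue, so check its deletion too. If placentas are abnormal, use paternal Sox2-Cre, which spares trophoblast, on a matched background. Normal hearts would then implicate the placenta.

Tell the committee that the gene is required for septation, neither conditional reproduces the null, and these experiments will distinguish why. Until near-complete deletion is shown, either lineage could still be essential.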